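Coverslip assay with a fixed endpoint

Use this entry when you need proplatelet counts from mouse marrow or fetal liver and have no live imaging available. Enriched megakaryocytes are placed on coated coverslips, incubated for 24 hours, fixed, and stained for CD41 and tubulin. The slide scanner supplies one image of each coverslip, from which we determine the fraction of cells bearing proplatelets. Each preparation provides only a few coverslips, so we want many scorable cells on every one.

1. Culture the starting cells for three to four days in DMEM, 10% serum and 50 ng/mL thrombopoietin, with 100 U/mL hirudin for marrow. They must keep cycling at this stage to gain ploidy.

2. Collect megakaryocytes through an albumin gradient and wash softly in plain DMEM. This limits serum carryover.

3. **Seed without delay in prewarmed, serum-free DMEM.** This step matters most. Reaching for the growth medium leaves fewer proplatelets to fix, because they develop almost only in G1, and removing serum appears to stop mature cells in that phase.

4. Treat hirudin as optional from here on. Marrow cells generally need it with serum but respond to starvation in its absence. Use one thrombopoietin level throughout a comparison, since its contribution is unresolved.

5. Fix spare coverslips at three hours for cyclin D1 and four hours for pericentrin. Stronger cyclin D1 and more cells with grouped centrosomes, relative to serum controls, suggest a response. Do not rely on Ki67 loss, as positivity can go up.

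6. Fix the rest at 24 hours, pipetting slowly to preserve fragile extensions. Count megakaryocytes with beaded, tubulin-rich processes, divide by all megakaryocytes, and multiply by 100.

7. Record total numbers, inspect the washes for detached cells, and assess viability in an unfixed well. Round cells that die or wash away exaggerate the score.

8. Run your first three independent preparations, at minimum, in both complete and serum-free medium. The benefit is documented by one lab, and other labs' results are mixed, so verify it on our coverslips. It is not established for human cells or longer incubations.

9. Include serum coverslips for questions about shape, cell cycle regulation or stimulants. Starvation multiplies and shrinks tips and can obscure treatment effects.

10. If your experiment requires serum throughout, compare 50 nM palbociclib with vehicle. Inhibiting CDK4/6 also promotes proplatelet formation in marrow cells.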